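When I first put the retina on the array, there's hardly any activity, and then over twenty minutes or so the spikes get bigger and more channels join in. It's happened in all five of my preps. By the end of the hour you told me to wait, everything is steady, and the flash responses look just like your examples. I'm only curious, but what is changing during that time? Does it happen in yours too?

Mostly, the retina is settling closer to the electrodes while it recovers from dissection. It's normal and expected in anyone's preps, and it's the reason for the hour's wait. Several things change together:

1. The contact improves. Extracellular spikes shrink steeply over tens of micrometers, and at first a film of fluid and leftover vitreous separates the ganglion cells from the array. As the weight or suction thins that film, spikes grow and more of them cross the detection threshold. This is probably most of what you're seeing.

2. The cells recover. Cutting and handling release potassium and glutamate and briefly interrupt the oxygen supply, leaving some cells too depolarized to fire properly. Perfusion clears the excess while their pumps restore the ion gradients.

3. Temperature and pH settle. Tissue dissected at room temperature becomes more active in warm, freshly gassed medium, as synaptic transmission picks up.

4. The retina dark-adapts. Even dim red dissection light has some effect, and sensitivity returns over tens of minutes. That mainly changes the flash responses rather than spike size.

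If you'd like to see this for yourself, record the settling period in darkness on your next prep and plot spike amplitude and firing rate for a few large, well-isolated units. Growing amplitude mostly reflects contact, while a changing rate at steady amplitude points to recovery or adaptation. Use units that are clearly above threshold from early on, because small ones will appear to fire faster simply as more of their spikes get detected. Leave that stretch out of your main spike sorting, since changing waveforms can make one cell look like two.

It's also handy to jot down the time to plateau for each prep. If one someday takes much longer, or a patch stays quiet, leftover vitreous is the first thing to suspect. Five preps that settle within the hour and give the expected flash responses mean your technique is working, so carry on as you are.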